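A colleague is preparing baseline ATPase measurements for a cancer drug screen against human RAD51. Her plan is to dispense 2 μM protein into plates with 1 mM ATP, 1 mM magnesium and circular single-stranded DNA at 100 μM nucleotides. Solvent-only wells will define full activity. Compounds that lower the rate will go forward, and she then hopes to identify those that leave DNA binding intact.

Cut the DNA to 6 μM nucleotides, which gives 3 per protomer. The proposed 50 per protomer looks safely saturating, but under these conditions excess long ssDNA pulls wild-type RAD51 below its peak rate. The drop is enough to disguise a variant with only about half the normal turnover. It might also disguise a partial inhibitor, although that is an extrapolation.

If she prefers the original recipe, she should first test 0, 1.5, 3, 6, 30 and 50 nucleotides per protomer, with and without a partially inhibiting control. Carryover of DNA storage buffer should be small and identical in every well. A falling baseline or a shrinking inhibitor effect means she should screen at the optimum for untreated protein.

The follow-up needs its own binding assay, such as a gel shift across several protein concentrations. A compound could weaken binding moderately without moving the peak of the DNA titration.

I would approve the pilot plates at 6 μM nucleotides, with a binding assay scheduled for every confirmed hit.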